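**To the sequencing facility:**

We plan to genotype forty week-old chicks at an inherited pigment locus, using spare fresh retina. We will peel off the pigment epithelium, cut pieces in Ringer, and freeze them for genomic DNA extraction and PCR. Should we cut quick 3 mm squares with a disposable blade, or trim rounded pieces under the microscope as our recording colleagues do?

**Reply:** Melanin inhibiting the PCR is the usual concern with eye tissue, but you are removing the pigmented layer.

Your plan does involve cutting tissue while it is alive, and cells can react to injury within moments. That misleads whenever the property being measured is one that the reaction can change. In chick retina, corners tend to trigger spreading depression, a wave of depolarisation that suppresses light responses. This is why your colleagues cut rounded pieces from areas that never folded, even at the cost of size.

Waves may well cross your squares too. However, you are reading inherited DNA sequence, and depolarisation cannot turn one allele into another. Cut the quick squares, folds and all, with a fresh blade for each bird. Freeze them in separate labelled tubes and send them for routine extraction.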